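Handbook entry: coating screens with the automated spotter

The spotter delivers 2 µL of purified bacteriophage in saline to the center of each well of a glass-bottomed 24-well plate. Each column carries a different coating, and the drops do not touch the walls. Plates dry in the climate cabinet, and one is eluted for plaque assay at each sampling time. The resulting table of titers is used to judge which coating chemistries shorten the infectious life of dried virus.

Each titer comes from a deposit whose volume was set by the instrument but whose area was set by the coating. Repellent coatings crowd the phage into small spots, and crowded deposits remain infectious longer. Even perfect dispensing therefore gives unequal starting conditions.

1. Define the question. For natural splashes, keep identical drops and report their density, because spreading belongs in the answer. For chemistry, continue below.
2. Image a drop of saline on each cleaned coating with a scale, because the dispensing log cannot tell you its footprint.
3. Compute density as concentration × volume / wetted area. Using the area of the well floor would hide the differences.
4. Equalize density several logs above detection. This step matters most. Ideally, spread one dose and volume across equal marked zones, verifying that nothing pulls back or overflows. Failing that, give each column its own reservoir at target density × footprint / drop volume, and record the resulting unequal doses and drying times.
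5. Program additional wells at one tenth of that density on every coating, so that you measure how strongly density acts.
6. Hold temperature and humidity steady, and harvest from dispensing until plaques are undetectable, so that the endpoint is observed.
7. Fit log titer against log time, allowing curvature and omitting time zero, which has no logarithm. Report crossings of one detection limit with confidence intervals.
8. Graph log crossing time against log density. Overlapping curves implicate density, while separated curves suggest something further, such as metal ion release.
9. On one coating, double both dose and area. Survival should stay similar if density governs it.

Support for this procedure is limited to purified virus in saline on plain or coated glass, with drying speed not fully disentangled. It is untested for porous, soiled or permanently wet surfaces.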